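Take tryptophan out of the medium, and Chlamydia inside cells turns its starvation genes up strongly. Yet one gene's loss of transcript beyond its tryptophan codons appears only with harsher treatment, probably because it requires a deeper shortage.

Now picture embryonic neurons on stripes of guidance protein. One population steers clear, while another seems not to notice until you coat the stripes more heavily, whereupon it collects on them. In both settings, seeing the easy response persuades you that you have looked hard enough for the difficult one.

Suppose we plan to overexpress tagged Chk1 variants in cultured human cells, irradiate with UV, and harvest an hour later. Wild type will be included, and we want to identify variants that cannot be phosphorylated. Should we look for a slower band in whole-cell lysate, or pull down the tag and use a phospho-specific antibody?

Our easy response would be a wild-type shift. A variant with only a little phosphorylation could look as inert as those neurons, and we would exaggerate its defect. That happens with multicopy Chk1 in fission yeast. In human cells it is a suspicion to test, this time by improving detection instead of increasing the stimulus.

Take the second route, because an unmoved band cannot prove that a variant is unphosphorylated. Immunoprecipitate from untreated and irradiated cells. The yeast method uses about 10 mg of extract, so pilot your amount. Blot for human phospho-S345 and the tag, and call a variant undetectable at that site only when recovery is comparable, wild type responds, and S345A and vector stay blank.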